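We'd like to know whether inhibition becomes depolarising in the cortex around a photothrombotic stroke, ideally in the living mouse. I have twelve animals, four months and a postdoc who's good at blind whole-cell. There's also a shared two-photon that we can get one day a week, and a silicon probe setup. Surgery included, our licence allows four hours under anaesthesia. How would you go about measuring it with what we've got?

I'd use blind gramicidin perforated patch in layer 2/3, measuring both the GABA-A reversal and the resting potential. Their difference tells you whether inhibition is depolarising, whereas whole-cell would impose the pipette's chloride. Yield is the main risk, at perhaps one cell per mouse, so you will only detect a large shift.

- Use two mice to establish the method in the first month, then five strokes and five shams at one time point, such as day three. Induce the stroke in a separate short procedure, checking whether your four hours is cumulative.
- Record at a fixed distance, about 300–500 µm outside the lesion edge, and confirm it histologically.
- Evoke inhibition with 10 ms flashes if you have VGAT-ChR2 mice. Otherwise, puff GABA or muscimol from a nearby pipette, keeping puffs brief to avoid loading cells with chloride.
- Use 4–7 MΩ pipettes with about 80 µg/mL gramicidin freshly mixed into warm, high-KCl internal, so that rupture shows as a reversal near 0 mV. Aim for access below 100 MΩ and correct for it.
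- Budget an hour for surgery and two and a half for recording. Abandon cells still above 100 MΩ about 10 minutes after sealing, since slower patches seldom become usable. That cutoff is a rule of thumb and injured cortex may differ, so log access against time and follow a few slow patches for longer if good cells only just make it.

Record spike threshold too, because depolarising GABA can still inhibit by shunting. Treat the mouse as the unit of analysis, and keep the tissue for KCC2 staining.

If the pilots give no usable cells, switch to tight-seal cell-attached current clamp. It leaves chloride intact and shows the polarity of the response in more cells, although it won't give a reliable reversal potential.

The silicon probe with optogenetics is better if your real question is whether interneurons still suppress firing at different distances from the lesion, but it cannot show depolarisation. I'd choose two-photon chloride imaging only if a sensor is already calibrated locally, since expression takes weeks and pH changes around a stroke complicate the signal.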